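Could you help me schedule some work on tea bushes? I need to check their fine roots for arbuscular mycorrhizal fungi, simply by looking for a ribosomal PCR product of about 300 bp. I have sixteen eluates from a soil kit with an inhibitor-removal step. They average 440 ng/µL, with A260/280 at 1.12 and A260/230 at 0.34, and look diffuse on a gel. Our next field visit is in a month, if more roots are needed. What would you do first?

The customary move is to re-extract until the ratios improve, but that mistakes ultraviolet absorption for inhibition. Inhibitor-filtered root DNA can amplify with numbers like yours, even when it looks diffuse, whereas CTAB preps with somewhat higher ratios may not.

Test your eluates first. Dilute each by reading/20, about 22-fold here. Although that probably leaves under 20 ng/µL, your short, multicopy target needs little. Amplify 2 µL in 25 µL, and keep those giving the expected band with a clean no-template control. My basis is limited work on coffee, so let this gel settle it for tea.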